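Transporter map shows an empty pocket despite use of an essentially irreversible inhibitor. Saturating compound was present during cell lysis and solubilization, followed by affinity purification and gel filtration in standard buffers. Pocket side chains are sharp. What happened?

Most likely the inhibitor washed out during purification or never bound in the lysate. Unless it is covalent, "essentially irreversible" describes a slow off-rate under assay conditions, usually in membranes. Detergent can speed that up considerably, and hours in inhibitor-free buffer allow little rebinding. Sharp side chains fit a truly empty site.

Dose the purified protein, starting with 100 µM, at least twice the site concentration, for two hours on ice before freezing. Keep DMSO at or below 1%. Try this even if an ion gradient normally stimulates binding, since it may only speed it up. Spiking any remaining protein may save you a preparation. Keeping 1 to 10 µM in every buffer is optional insurance.

Retention and binding in detergent vary between preparations, so check by running a thermal shift on purified protein with and without fresh compound. A clear shift indicates a vacant, competent site, but cannot distinguish washout from failure to bind earlier. If there is none, binding may need an ion, lipid or conformation lost at lysis. Check binding in membranes, restore any required ions, try treating intact cells before lysis, and consider a milder detergent with lipid, or nanodiscs. For a covalent inhibitor, look for the adduct by mass spectrometry and omit DTT or mercaptoethanol during labelling, since thiols can consume electrophiles.

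Before recollecting, try focused classification without alignment and inspect the rest of the map, in case a minority is bound or the site lies elsewhere. Otherwise, use this map as your apo reference.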